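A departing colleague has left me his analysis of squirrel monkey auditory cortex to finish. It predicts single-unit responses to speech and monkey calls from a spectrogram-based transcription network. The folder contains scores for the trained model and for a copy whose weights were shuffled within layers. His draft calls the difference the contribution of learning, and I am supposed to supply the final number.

Before quoting that difference, I should ask what's in it:

trained − shuffled = (trained − fresh) + (fresh − shuffled).

By fresh I mean the same architecture at default initialization, which nobody has run. Only the first term answers our question. The second could be substantial, because shuffling can wipe out acoustic information that small initial weights let through. Saturation is the suspected reason, though direct evidence is sparse.

My first task, then, is to generate several fresh seeds with his fixed preprocessing and none of his learned weights or normalization statistics. Next I'll apply his regression and lags to the input spectrogram itself. If the early fresh layers come close, I can trust them. Otherwise I'll check whether their units are pinned or inactive.

I'll compute both terms separately for speech and calls, since the penalty depends on the stimuli. The draft gets trained minus fresh, together with a validation-selected baseline for which I'll try both cochleagram and log-mel features. If fresh and shuffled turn out alike, his conclusion can stay.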